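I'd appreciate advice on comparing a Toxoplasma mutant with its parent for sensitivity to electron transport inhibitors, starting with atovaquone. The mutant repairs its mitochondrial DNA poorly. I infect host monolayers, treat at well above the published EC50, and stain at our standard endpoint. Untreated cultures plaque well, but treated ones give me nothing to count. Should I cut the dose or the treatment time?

Extend the incubation first. Your mutant could be surviving but growing too slowly to make plaques in 5–7 days. A high dose can still separate strains, while brief treatment would change your question to recovery after washout.

Seed about 500 tachyzoites per well on confluent fibroblasts. After 4–5 hours, replace the medium with medium containing solvent or 1.5–3 μM atovaquone, and leave it there. Keep the scoring plates still, and examine extras under high magnification on days 5 and 7. Groups of healthy vacuoles in an unbroken monolayer mean that survivors need more time.

Fix one treated set on day 5, separate solvent plates while countable, and the main treated plates together at roughly day 12. Stain with crystal violet, count plaques of every size, and report 100 × treated plaques / solvent plaques for each strain, with both fixation days. Many early plaques point to resistance, and late ones alone point to tolerance.

Only one mutant lineage underlies this timing, so use your extra plates to set the endpoint for each inhibitor.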